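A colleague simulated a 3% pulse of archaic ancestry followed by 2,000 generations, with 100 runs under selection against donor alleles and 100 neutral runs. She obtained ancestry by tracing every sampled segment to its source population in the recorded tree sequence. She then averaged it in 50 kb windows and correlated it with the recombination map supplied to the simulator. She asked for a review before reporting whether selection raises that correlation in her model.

Most people would start by calculating one correlation per run and comparing the two sets of runs. That is the right analysis here.

A reviewer might hesitate over the combination of old, rare ancestry and small windows. When such ancestry is inferred from sequence variation, callers overlook short tracts and find tracts more easily in regions of low recombination. The fine detail then depends on the software and posterior cutoff, and the correlation can even turn negative.

Her ancestry, however, comes from the recorded genealogy. A tiny segment is assigned as surely as a huge one, and the recombination rates are the ones that generated the data. There is no detection step to introduce the bias, so running several callers would add nothing to her answer.

She can finish in the ordinary way:

1. Confirm that all segments trace to a source population, and that the two sets of runs differ only in selection.
2. For each window, divide the donor bases summed across sampled haplotypes by the window length times the number of haplotypes.
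3. Average the input recombination rate over the same boundaries.
4. Calculate the correlation within each run, noting any run in which donor ancestry vanished and the value is undefined.
5. Subtract the neutral mean from the mean under selection. The standard error is √(s₁²/n₁ + s₂²/n₂), where each s is a standard deviation among runs and each n counts usable runs. About two standard errors on either side give a 95% interval.

Runs are the independent units, since neighboring windows are linked. The neutral mean should lie near zero, because drift has no systematic association with recombination. If the interval for the difference lies above zero, she can report that selection raises the correlation between true ancestry and recombination in her model's 50 kb windows.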